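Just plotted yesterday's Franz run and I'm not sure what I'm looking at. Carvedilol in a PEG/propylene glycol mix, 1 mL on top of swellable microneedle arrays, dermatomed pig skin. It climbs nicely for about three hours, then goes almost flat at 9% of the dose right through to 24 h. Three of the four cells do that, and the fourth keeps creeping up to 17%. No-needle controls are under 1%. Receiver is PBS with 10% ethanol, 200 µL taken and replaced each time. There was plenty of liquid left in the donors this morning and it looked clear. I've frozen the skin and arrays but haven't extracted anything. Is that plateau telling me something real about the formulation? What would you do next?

My best bet is that your receiver is saturating, so I wouldn't blame the formulation yet. Carvedilol is poorly soluble at pH 7.4, 10% ethanol helps only modestly, and replacing 200 µL removes very little. Three cells stopping at the same level fits that. The controls do suggest the needles are working.

Convert the plateau to µg/mL, then shake excess carvedilol in receiver medium overnight at the run temperature, filter and assay. If the values are close, you have your explanation. Sink conditions need you below roughly a fifth of saturation.

If there is ample headroom, suspect precipitation inside the hydrogel or skin as water meets the cosolvent, which a clear donor doesn't exclude. Next comes the glycols dehydrating the arrays, or needles lifting out. Inspect the arrays for crystals, then extract arrays and skin separately in methanol, and assay any saved donor liquid. Heavy deposits suggest precipitation, while drug remaining in the donor suggests lost transport.

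Keep the fourth cell, but check for a leak, since stray cosolvent would raise receiver solubility.

For the rerun, try PBS with 2 to 5% hydroxypropyl-β-cyclodextrin, confirm solubility, and replace larger volumes. Exchange the whole receiver at five hours in half the cells. If delivery restarts, the receiver was limiting. Otherwise, secure the arrays with a rigid open grid clamped over a thin spacer, since loose weights can let needles lift under liquid. Let them swell before dosing, and try cyclodextrin in the donor.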